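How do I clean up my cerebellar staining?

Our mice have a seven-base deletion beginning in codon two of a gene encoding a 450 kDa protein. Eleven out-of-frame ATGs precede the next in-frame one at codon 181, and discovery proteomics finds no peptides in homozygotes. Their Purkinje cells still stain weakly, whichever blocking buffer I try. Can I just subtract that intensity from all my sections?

Transcripts with a frameshift at the start can escape nonsense-mediated decay and still yield protein, probably by initiating downstream. Eleven intervening ATGs do not exclude this, and discovery proteomics can miss what remains. Your subtraction could therefore remove real signal, up to around 10% of wild type. That number comes from just one protein, so check your own.

The deciding control is an independent null, ideally a whole-gene deletion with a verified locus and no transcript. Stain it alongside mutant and wild type, and inspect overexposed Purkinje cells. Then use unsaturated means to calculate (mutant − null)/(wild type − null). If mutant and null are indistinguishable across animals, your subtraction is fine.

While you wait, run qRT-PCR and try other antibodies against regions beyond codon 181. Preserved mRNA and matching staining patterns make residual protein more plausible. Skipping 180 codons removes only about 20 kDa, so the product could look full length on a blot.

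If you cannot get a null, subtract only a no-primary control and report the remainder as possible residual protein.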